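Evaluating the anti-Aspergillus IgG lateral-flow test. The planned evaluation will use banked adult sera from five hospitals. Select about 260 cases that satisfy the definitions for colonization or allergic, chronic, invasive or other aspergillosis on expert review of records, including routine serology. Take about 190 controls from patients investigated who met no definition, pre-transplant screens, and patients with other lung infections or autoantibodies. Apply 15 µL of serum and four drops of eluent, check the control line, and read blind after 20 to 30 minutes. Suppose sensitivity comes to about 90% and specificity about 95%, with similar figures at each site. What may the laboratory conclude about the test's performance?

I count roughly 26 missed cases and 10 false positives, giving intervals of about 86 to 93% for sensitivity and 91 to 98% for specificity.

Could selection have made the sera too easy? That matters most when florid cases are compared with healthy donors. Here I have colonization and invasive disease, where antibody can be weak, alongside investigated non-cases, other infections and autoantibodies. Even if half the controls were easy and every false positive fell in the other half, specificity there would be about 90%. Pulling sensitivity down to 80% would require a quarter of real cases to be of an omitted kind detected only half the time. I think a few points of optimism are more plausible.

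Routine serology also helps define cases, which favours antibody-positive patients. But antibody is part of the accepted definitions of chronic and allergic disease, so I see this as limiting the claim's scope, chiefly for seronegative patients.

The laboratory may conclude that the test performs well and consistently across sites, with about 90% sensitivity and 95% specificity against expert classification in these adults. I would report each disease form separately and calculate predictive values from local prevalence: at 10%, roughly 67% positive and 99% negative.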